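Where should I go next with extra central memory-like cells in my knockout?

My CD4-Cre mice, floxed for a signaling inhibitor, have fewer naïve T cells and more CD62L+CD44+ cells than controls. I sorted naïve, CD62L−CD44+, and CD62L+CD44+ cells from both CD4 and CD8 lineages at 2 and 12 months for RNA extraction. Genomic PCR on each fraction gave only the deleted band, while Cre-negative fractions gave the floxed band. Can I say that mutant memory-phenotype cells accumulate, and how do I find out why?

Yes, provided the increase holds in absolute numbers.

This pattern can mislead when deletion handicaps T cells and the few that escaped Cre expand into the empty space, becoming CD44-high as they go. The apparent mutant memory population then still carries the gene. Your PCR covered the relevant subsets, in both lineages and at both ages, and found only the deleted allele. Escape does not explain your population, so carry on with the ordinary workup.

1. Multiply each subset's fraction of live cells by the organ's live cell count, and compare with age-matched littermates. Add a group at about 6 months if you want to locate the onset. A percentage can rise simply because naïve cells disappear.

2. Stain for CD122 and CD49d. CD44-high CD8 cells that are CD122-high and CD49d-low fit a virtual memory phenotype. CD62L and CD44 alone do not establish antigen experience.

3. Go ahead with the RNA analysis, comparing each mutant subset with the same control subset. Use individual mice as replicates.

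4. Measure turnover in young animals. Giving BrdU for 14 days and following the label for another 60 helps show whether naïve cells are underproduced or fail to remain in the pool.

5. Put dye-labeled naïve mutant or control cells into Rag-deficient recipients. Check arrival on day 2, then dye dilution and CD44 on days 4 to 7. If mutants divide well, homeostatic expansion is a credible source of your population. Mixed marrow chimeras can then show whether the shift persists when wild-type cells keep the compartment full.

6. If you want to make a claim about true memory, delete the gene inducibly after the primary response to an immunization.

For now, write that gene-deleted memory-phenotype cells accumulate as naïve cells decline. Altered differentiation and homeostatic expansion of the mutants are both reasonable hypotheses.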